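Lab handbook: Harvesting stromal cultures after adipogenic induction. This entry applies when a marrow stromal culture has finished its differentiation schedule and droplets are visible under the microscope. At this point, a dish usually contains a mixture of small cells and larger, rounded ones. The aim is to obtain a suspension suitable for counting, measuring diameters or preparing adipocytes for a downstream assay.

These adipocytes developed in a dish, so they cannot be assumed to float like those from tissue. Expect six-day OP9 cells of all stages, roughly 7–40 µm, to pellet. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal adipocytes can rise. The difference is unexplained.

1. Save some mixed, unspun suspension, because neither fraction guarantees full recovery.
2. Centrifuge gently and inspect the surface, supernatant and pellet for nucleated, lipid-rich cells before discarding anything. Any of them could hold your product.
3. Compare numbers and diameters with the saved sample, particularly above 30 µm. A shortfall in the pellet calls for searching higher up, and free lipid suggests breakage.
4. Grade maturity by size and droplet appearance, since small cells often stain too.
5. Collect and wash a floating layer when present, as this is the simplest purification.
6. For pelleted adipocytes or specified sizes, use a calibrated micropillar array, because conventional sorters lose large cells. Stir and filter the feed, then reconcentrate gently.

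Repeat the comparison whenever the line, induction time or medium density changes.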